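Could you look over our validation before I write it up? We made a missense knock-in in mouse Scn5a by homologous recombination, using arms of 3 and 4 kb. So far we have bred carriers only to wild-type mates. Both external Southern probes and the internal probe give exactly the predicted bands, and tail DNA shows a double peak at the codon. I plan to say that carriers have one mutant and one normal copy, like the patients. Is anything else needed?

Count the copies first. Targeting can create a tandem duplication extending past your restriction sites, leaving a normal copy beside the mutant one without changing any band size or removing the double peak.

Run digital PCR on carriers and wild-type littermates, using an unaltered sequence beside the codon and an unlinked reference. Copy number is 2 × (carrier target/reference) ÷ (wild-type target/reference). Two supports replacement, whereas three indicates an extra copy and calls for genome sequencing. Until then, write only that the mutation is present and the fragments are consistent with correct targeting.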